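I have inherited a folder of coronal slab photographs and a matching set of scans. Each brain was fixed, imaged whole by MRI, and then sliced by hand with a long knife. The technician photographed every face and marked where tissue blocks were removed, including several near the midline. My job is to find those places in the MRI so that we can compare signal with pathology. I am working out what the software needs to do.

Ordinarily I would fit one gently curved surface per face, but that cannot follow a depth jump at the midline. During cutting, the fissure opens or closes and the hemispheres apparently slide front to back.

So I will register each photograph twice, once per 3D hemisphere mask. Each fit will end with sparse in-plane and through-plane displacements optimized together, with room for about 7 mm of depth, since 3 mm is too tight. Then I will blend the transformations smoothly across the midline. Blending has only visual support, so I should check independent landmarks.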